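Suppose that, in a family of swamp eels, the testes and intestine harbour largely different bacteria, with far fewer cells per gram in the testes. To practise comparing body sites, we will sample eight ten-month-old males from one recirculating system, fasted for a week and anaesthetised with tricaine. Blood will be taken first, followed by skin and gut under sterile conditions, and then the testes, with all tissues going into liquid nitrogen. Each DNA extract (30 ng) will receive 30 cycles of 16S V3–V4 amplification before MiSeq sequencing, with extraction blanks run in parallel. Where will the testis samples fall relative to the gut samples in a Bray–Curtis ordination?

Bray–Curtis distances depend on the relative abundances of whatever is amplified, so the first consideration is how much bacterial template reaches each tube. Testis DNA is almost entirely host DNA, and 30 ng represents roughly tens of micrograms of tissue. At an illustrative 10⁴–10⁶ bacteria per gram, that supplies from less than one to a few tens of bacterial cells. Reagents can contribute comparable amounts, so background could form much of a testis profile. This would tend to separate testis from gut. It would bring them together only if the fasted gut were also near background, which is less likely because mucosal bacteria persist through fasting.

Sampling the gut first raises a second risk, since transferred material would be invisible to extraction blanks. Roughly 0.1 mg of gut material at 10⁷ cells per gram carries a thousand bacteria, which could rival the residents of a sparsely colonised 100 mg testis sample. However, only a tiny share of those would enter the PCR, where they would also compete with reagent background. Making all eight testis profiles gut-like would take substantial, repeated leakage. That is unlikely if sterile dissection includes fresh instruments and an intact, clamped intestine, although an occasional sample could be displaced.

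The testis samples should therefore fall apart from the gut samples, probably along the first axis and with more scatter. They may also lie near the blanks, in which case the separation would not by itself demonstrate a testis community. The blanks should be included in the ordination, host reads removed, and 16S copies compared by qPCR. Taking the testes before opening the gut is a cheap additional safeguard.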